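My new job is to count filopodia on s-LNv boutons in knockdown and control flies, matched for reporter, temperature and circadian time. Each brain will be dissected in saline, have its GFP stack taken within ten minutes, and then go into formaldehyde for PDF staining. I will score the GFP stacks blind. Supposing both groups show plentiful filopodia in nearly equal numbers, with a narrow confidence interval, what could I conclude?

A null result for delicate structures, in a protocol containing a preservation step, makes me pause. Preparation can erase fine features from both groups and take their difference with them. Filopodia on s-LNv boutons vanish on fixation even when the arbor looks intact, probably because such thin membrane is poorly stabilised.

But the treatment has to come before the measurement to do that. My counts will come from images recorded before the brain meets any fixative, and nothing done afterwards can change those files.

I can therefore read the result in the ordinary way: the knockdown has little or no effect on filopodial number in fresh explants, with this reporter, at this temperature and hour. I will report filopodia per bouton and per terminal, give the interval calculated across brains, and stain as planned.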